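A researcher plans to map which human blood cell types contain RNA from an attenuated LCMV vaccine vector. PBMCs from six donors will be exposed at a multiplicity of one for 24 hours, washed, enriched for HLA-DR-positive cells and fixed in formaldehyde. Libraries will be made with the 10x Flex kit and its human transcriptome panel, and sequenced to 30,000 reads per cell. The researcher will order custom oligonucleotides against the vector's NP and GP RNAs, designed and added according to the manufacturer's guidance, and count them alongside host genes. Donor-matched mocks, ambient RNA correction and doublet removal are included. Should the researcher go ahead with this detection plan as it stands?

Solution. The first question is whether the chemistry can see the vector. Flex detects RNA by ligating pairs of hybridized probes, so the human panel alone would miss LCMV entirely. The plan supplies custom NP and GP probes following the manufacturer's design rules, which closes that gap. Could the researcher skip the custom order and simply add the vector to the alignment reference? That would be reasonable with unfixed cells and the 5′ kit. Although arenavirus RNAs have no poly(A) tails, experiments with that kit, limited to a few such vectors, indicate that its ordinary oligo-dT primer detects them well, in roughly a third of monocytes after a day's exposure. Nothing in the RNA's structure would let one predict this, and the cause is unsettled. The shortcut depends on copying cellular RNA, however, and Flex reads only its own probes. Without vector probes there would be no vector reads to align.

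The rest of the design suits the aim. Donor-matched mocks reveal nonspecific probe signal, washing and ambient correction limit carryover, and doublet removal reduces false assignment between cell types. Enrichment focuses the map on HLA-DR-positive cells, and the question concerns the presence of RNA, so productive infection need not be shown.

The researcher should order the NP and GP probes and go ahead with the plan as it stands.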